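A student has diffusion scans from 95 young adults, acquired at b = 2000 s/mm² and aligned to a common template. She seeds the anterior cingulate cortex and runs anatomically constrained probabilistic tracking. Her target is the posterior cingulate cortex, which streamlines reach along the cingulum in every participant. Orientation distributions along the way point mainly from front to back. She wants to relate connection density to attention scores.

**1. What would a hasty analysis get wrong?**

It would treat the front-to-back orientations as a bias and reweight them, altering a sound measurement and possibly steering streamlines away from the very bundle she wants to measure.

**2. When do those orientations cause trouble?**

They cause trouble when fibers must cross them. Routes from the anterior cingulate to the insula and ventrolateral prefrontal cortex run laterally across the cingulum, forceps minor and anterior thalamic radiation, which divert streamlines. If those routes are scarce, dividing each amplitude in the crossing region by its across-participant standard deviation for that voxel and direction can recover them, although this is untested with multi-tissue deconvolution.

**3. What should she do here?**

Her target is the posterior cingulate, so her pathway follows the dominant orientation, and it already appears reliably. She should keep the distributions unmodified, inspect the trajectories and calculate densities with identical settings for everyone. She can then test the association with attention as planned, allowing for usual covariates such as head motion.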